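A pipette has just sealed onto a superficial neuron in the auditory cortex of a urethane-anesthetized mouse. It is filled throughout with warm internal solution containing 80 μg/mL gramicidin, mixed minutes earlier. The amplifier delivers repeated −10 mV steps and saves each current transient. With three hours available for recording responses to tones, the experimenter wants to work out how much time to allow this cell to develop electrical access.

At step onset, the membrane capacitance has not charged, so series resistance limits the current: Rs in MΩ equals 10 divided by the peak in nA. Accumulating pores lower Rs, and 100 MΩ corresponds to 0.1 nA.

With this mixture, usable patches pass that mark within about 10 minutes, while slower ones reportedly never become usable. A slice-style wait of 30–60 minutes therefore loses 20–50 minutes per failure. Hence, replace the pipette if the peak is below 0.1 nA at minute 10. That timing comes from limited experience, so check it by plotting your early attempts.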